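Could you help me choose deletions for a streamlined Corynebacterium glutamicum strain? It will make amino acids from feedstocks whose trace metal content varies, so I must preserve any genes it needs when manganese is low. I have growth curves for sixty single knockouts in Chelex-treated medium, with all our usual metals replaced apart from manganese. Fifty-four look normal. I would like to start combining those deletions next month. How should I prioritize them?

Most people would rank the normal growers and delete from the top. However, your curves only establish that those genes are dispensable with iron supplied. A mere 1 µM of iron can cover a manganese-related defect, which could surface in an iron-poor feedstock. This masking is documented for only one gene elsewhere, so check before building.

1. Withhold manganese, iron and zinc. Use Chelex-treated RPMI with 1% casamino acids, adding just 1 mM MgCl₂ and 100 µM CaCl₂. Pilot it with wild type and a sensitive knockout.
2. Preculture all sixty overnight in it. Dilute 1:100 into that base, base with each omitted metal singly at 1 µM, and base with all three.
3. Divide mutant by wild-type OD, blank-corrected and before the plateau. Protect genes whose ratio is below one in the base and improves with manganese, even if iron works equally well.
4. Verify manganese involvement by testing whether each defect grows in an importer-deficient background, relative to that parent.

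Prioritize knockouts that remain normal throughout, then retest them on your production carbon source and under oxidative stress.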